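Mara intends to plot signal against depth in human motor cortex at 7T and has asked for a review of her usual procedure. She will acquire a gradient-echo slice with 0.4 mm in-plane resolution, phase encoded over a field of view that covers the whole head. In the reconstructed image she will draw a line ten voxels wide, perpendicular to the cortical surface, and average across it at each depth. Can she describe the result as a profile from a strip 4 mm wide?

Yes, she can. The stated width of a cortical line becomes misleading when saturation slabs are what define it. In human gradient-echo line scanning at 7T, two vendor slabs leave a line wider than the gap on the planning display. With phase encoding switched off, everything that survives across the slice is summed into the readout, so tissue beside the intended strip cannot be separated from tissue within it.

Mara's acquisition is phase encoded across the whole head. Signal from neighbouring cortex is assigned to its own voxels, and she chooses which voxels to average after reconstruction. Nothing in that choice relies on suppressing the surrounding tissue, so neither the sharpness of a slab's edge nor the completeness of saturation has any bearing on her width. It follows from the image grid in the ordinary way, with ten voxels of 0.4 mm making 4 mm.

She should acquire the slice as planned, average the ten voxels at each depth and report a 4 mm strip.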